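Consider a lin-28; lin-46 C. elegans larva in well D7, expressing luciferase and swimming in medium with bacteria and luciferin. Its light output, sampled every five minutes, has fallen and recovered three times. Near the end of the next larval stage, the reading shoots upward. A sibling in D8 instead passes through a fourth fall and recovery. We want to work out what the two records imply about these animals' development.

Light requires ingested luciferin, and molting interrupts ingestion, so normal molts produce dips. It does not follow that every attempted molt does. Failed shedding of pharyngeal cuticle can give a rise instead, for unknown reasons. Since vulval bursting also raises output, brightness alone proves neither rupture nor death, and anatomy must decide. Since shedding may fail only in liquid, that anatomy must come from the recorded animals. Therefore, recover D7 and D8 and compare heads and vulvas microscopically. Cuticle attached through D7's mouth plug would establish four attempted molts, three of them completed.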